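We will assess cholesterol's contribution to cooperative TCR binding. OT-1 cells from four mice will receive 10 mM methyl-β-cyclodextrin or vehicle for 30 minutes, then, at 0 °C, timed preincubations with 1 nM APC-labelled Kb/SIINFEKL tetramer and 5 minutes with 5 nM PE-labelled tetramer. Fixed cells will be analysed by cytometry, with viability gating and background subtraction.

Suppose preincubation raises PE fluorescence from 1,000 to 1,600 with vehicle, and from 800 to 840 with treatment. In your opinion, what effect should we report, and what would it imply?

Each preincubated sample is best compared with its own baseline. Vehicle gives 1,600/1,000, a 60% enhancement, whereas treatment gives 840/800, a 5% enhancement.

Cyclodextrin might remove surface receptors, and the 20% lower baseline is compatible with modest loss. However, fewer receptors with unchanged cooperativity would scale both readings, taking 800 to about 1,280 rather than 840. Receptor loss could explain the result only if it were severe or strongly selective for clustered receptors, and the largely preserved baseline makes severe loss unlikely. Surface TCR staining would check this. Toxicity is also possible at 10 mM, but viability gating and retained tetramer binding argue against it as the main explanation.

The effect to report is a fall in enhancement from 60% to 5%, or from 1.60-fold to 1.05-fold. That is 55 percentage points, or about 92% of the enhancement, with the 20% baseline reduction reported separately. It implies that cooperative binding depends strongly on membrane cholesterol, while basal binding largely survives. This is consistent with cholesterol-dependent nanoclusters supporting cooperation, although the assay does not measure clustering directly.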